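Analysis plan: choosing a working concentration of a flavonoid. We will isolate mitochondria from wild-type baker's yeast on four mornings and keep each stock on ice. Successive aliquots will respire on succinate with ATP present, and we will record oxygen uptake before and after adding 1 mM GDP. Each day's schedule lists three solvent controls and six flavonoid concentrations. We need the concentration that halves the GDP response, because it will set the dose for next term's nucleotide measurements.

The dose estimate depends on which traces define 100% response. A fresh preparation's first GDP trace can show about 2.3-fold stimulation, whereas later aliquots give about 1.25-fold for hours. The first increment is thus roughly five times the others. Including it among three controls would make an inactive concentration appear to inhibit by nearly 60%, so we would choose far too low a dose. Randomization would merely move the large response to another condition.

For each preparation, we will proceed as follows.

1. We will use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, adding ATP before succinate and omitting phosphorylation inhibitors.
2. The first GDP trace will be untreated, reported separately and excluded from normalization and fitting. We will log every trace's time since isolation.
3. Starting 15–30 minutes later, we will repeat solvent traces until two consecutive increments agree within our usual repeatability. An increment is the rate after GDP minus that trace's baseline.
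4. Only then will we interleave solvent and flavonoid traces in balanced order. The scatter of these small plateau increments will determine replication.
5. A closing solvent trace will test whether the plateau held. If it did not, that day's curve will not be used to set the dose.
6. We will calculate percent response as 100 × treated increment / mean plateau solvent increment, fit each preparation's curve, and summarize the half-inhibitory concentrations across preparations. If responses never fall to half, we will report that without extrapolating.

The chosen dose will apply to the plateau response. Evidence for the early drop comes from one laboratory and one wild-type strain at 1 mM GDP, and it does not distinguish elapsed time from run order. We will therefore verify the plateau each morning instead of relying on a fixed wait.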